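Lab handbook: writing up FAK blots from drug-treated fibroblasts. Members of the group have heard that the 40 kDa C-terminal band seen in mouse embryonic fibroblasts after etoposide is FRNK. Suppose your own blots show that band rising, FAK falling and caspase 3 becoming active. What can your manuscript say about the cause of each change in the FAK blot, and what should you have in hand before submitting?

A hasty draft would say that FAK is converted into the small band, merging two separate events. FRNK is newly synthesised from its own induced transcript, and active FAK falls even without it.

1. Show the band in etoposide-treated Fak exon 15 knockouts. They retain the internal transcription unit but have no FAK to cut, making this your strongest argument against cleavage.
2. Show that it survives a verified QVD-OPh block and that RT-PCR detects induction of FRNK's unique noncoding exon, with untreated controls. Excluding FAK as the source does not by itself identify the protein.
3. Show that deleting the Frnk-specific noncoding region abolishes the band while FAK matches treated wild-type cells. This confirms identity and shows that FRNK does not drive the fall in FAK.
4. Describe the loss of active FAK as probably lysosomal, because that route is less certain than the band's origin. Test lysosomal inhibitors if you want to say more.

With those results, write: "Etoposide induces FRNK from its own transcript, while active FAK declines independently, probably through lysosomal degradation."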